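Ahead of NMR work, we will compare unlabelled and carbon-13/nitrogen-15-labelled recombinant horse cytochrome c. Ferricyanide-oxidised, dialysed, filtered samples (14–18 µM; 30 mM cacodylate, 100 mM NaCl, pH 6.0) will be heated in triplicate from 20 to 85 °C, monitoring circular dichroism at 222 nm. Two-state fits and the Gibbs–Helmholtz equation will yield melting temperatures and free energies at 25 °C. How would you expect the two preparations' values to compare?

I first ask what the labels change physically. Carbon-13 and nitrogen-15 add roughly 5 to 6 percent to the mass, but leave the electronic structure, and hence hydrogen bonding, packing and haem ligation, essentially untouched. Their small vibrational effects almost cancel between folded and unfolded states. Both samples are also oxidised and dialysed into the same buffer, which removes the much larger stability difference between ferrous and ferric cytochrome c.

I do wonder whether heating could aggregate or damage the protein, making the curves reflect kinetics as well as equilibrium. Cytochrome c can lose some reversibility when held hot. Here, though, it is dilute, at about 0.2 mg/mL, strongly positively charged at pH 6, and has covalently attached haem and no free cysteine. Those conditions favour refolding. To create a difference between preparations, damage would also have to proceed at appreciably different rates in the two, which these isotopes will not cause. Cooling and rescanning would show how literally to take the absolute values, but I would not expect irreversibility to alter the comparison.

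My other concern is that horse ferricytochrome c melts high, roughly 75 to 85 °C near this pH, so the scan may capture little unfolded baseline. That could shift a fitted midpoint by a degree or more, and the long extrapolation to 25 °C magnifies errors in enthalpy and heat capacity. It affects both samples alike, provided I use the same baseline treatment and heat capacity change, and extending the scan would help if no plateau appears.

I expect overlapping normalised curves and values indistinguishable within experimental error, with melting temperatures agreeing to roughly a degree and free energies to within a few kJ/mol. A reproducibly larger gap would point me towards purity, haem maturation or oxidation state rather than the isotopes.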